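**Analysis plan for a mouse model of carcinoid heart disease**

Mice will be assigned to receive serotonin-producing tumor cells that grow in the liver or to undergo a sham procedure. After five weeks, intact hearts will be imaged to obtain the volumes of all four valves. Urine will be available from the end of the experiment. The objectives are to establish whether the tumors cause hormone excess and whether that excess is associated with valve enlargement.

Mice bearing such tumors can excrete nearly normal amounts of 5-HIAA even as their right valves remodel, whereas serotonin excretion can increase severalfold. Relying on the clinical marker would risk a false negative. The primary endpoint will therefore be ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] in urine.

**Sampling.** About ten mice will enter each group, allowing for the loss of roughly three to death, collection failure or imaging artifacts. Individual metabolic cage collections will cover the final 24 hours and be frozen immediately. Peripheral blood will not be used because it can miss the excess, and cardiac puncture will be avoided to preserve the valves.

**Assay.** Pilot sham urine will define the dilution and quantification limit, since trace levels are anticipated. Samples will be thawed, centrifuged (2,000 × g, ten minutes, 4°C) and acidified to pH 2–3. Unconjugated serotonin will be read against 50–5,000 nM calibrators by C18 HPLC with electrochemical detection. Creatinine will come from the same sample.

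**Primary comparison.** The mean difference from concurrent shams will be reported with a 95% confidence interval and exponentiated to give a fold change.

**Anatomical check.** Each animal's endpoint will be displayed against its tricuspid and pulmonary volumes, with group membership marked. The left valves will be examined to confirm sparing. Pooled correlations will not be interpreted as a dose response.

**Secondary marker.** Because the endpoint has limited support and other laboratories have had mixed outcomes, the analyst will repeat these analyses for 5-HIAA and check which marker performs better here. A modest increase is possible, but its absence will not count as model failure.

**Limits.** Any cutoff will be derived from our controls and tested in an independent cohort. Excluding nonspecific tumor effects would require a group with unmodified tumors. Demonstrating selective right heart exposure would require right ventricular and peripheral blood from separate animals.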